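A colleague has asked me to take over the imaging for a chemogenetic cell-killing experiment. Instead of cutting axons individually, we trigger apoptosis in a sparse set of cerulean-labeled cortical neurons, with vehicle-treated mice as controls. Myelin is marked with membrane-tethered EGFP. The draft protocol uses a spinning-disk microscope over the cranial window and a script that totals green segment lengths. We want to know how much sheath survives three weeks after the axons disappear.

A spinning disk is still a confocal, and that matters more than anything in the script. Sheaths deprived of axons can turn into bright pieces with thin, dim membrane between them. If the microscope misses that membrane, the script will score its whole length as lost. Vehicle controls won't warn me, since their sheaths stay bright. Seeing the same gap every week won't settle it either, because I could be missing the same bridge each time.

So I'll move the entire series to two-photon excitation, at 950 nm to avoid exciting cerulean. I'll use a 20×, 1.0 NA water objective and step 1.5 µm in z. First I need pilot sheaths that have already lost their axons, on which to adjust power, averaging, and threshold until the bridges clear the background.

At baseline I'll pick sheaths running about parallel to the pia and store their traces, then line these up with later stacks by neighboring landmarks. I'll work from projections of around eight slices, opening single slices at high contrast at each suspected break. Pieces joined by faint signal are one sheath, and the faint part counts toward length. By convention, I'll remove only blank stretches longer than about 1.5 µm, along with any end shortening. The result is 100 × current length / baseline length.

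If spectral confocal reflectance is available, I'll merge 448, 488, 552, and 638 nm and take reflective length over EGFP length. That describes compaction only, as membrane can remain after reflectance fades.

The support for this bias is qualitative, and I don't know its size on our disk. I'll image the same healthy and degenerating sheaths on both instruments in one session. A shortfall found only in degenerating sheaths will be my estimate, bearing in mind that two-photon imaging can overlook membrane too. Any lengths from the disk alone will be labeled as likely lower bounds.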